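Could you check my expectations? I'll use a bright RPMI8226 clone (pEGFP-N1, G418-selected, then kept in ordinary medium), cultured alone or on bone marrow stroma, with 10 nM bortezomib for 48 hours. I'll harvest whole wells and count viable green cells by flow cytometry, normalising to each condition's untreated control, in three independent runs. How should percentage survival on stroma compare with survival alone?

A myeloma cell settling on marrow stroma receives adhesion signals and soluble survival factors. As bortezomib inhibits its proteasomes, unwanted proteins accumulate over hours and push it towards apoptosis. Stromal support tends to raise that threshold, and 10 nM is generally within the range where such protection can show.

The cell is also making abundant EGFP, which might add to its protein burden and alter its sensitivity. However, EGFP is stable, folds well and places little demand on the proteasome. The same clone is used in both conditions, so any shift would have to make killing almost complete or almost absent to conceal protection. That is unlikely, although its exact sensitivity may differ from the parental line's.

Without G418, some cells could silence the transgene and escape counting while alive. In a bright, stable clone, such drift usually takes weeks, and cells that are already negative are missed equally in treated and untreated wells. Drug or stroma may change brightness over 48 hours, but are unlikely to move many bright cells across the gate. At harvest, intact cells remain green, those with ruptured membranes lose their soluble EGFP, and collecting and dissociating whole wells recovers the survivors attached to stroma.

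Percentage survival should therefore be higher on stroma than alone. Normalising each condition to its own untreated control accounts for baseline growth differences, so the gap can reasonably be read as stromal protection. Its size will depend on the stroma and the clone, and may be modest.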